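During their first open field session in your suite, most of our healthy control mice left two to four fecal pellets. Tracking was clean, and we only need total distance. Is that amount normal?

Yes, two to four pellets is normal for healthy mice in their first open field session and reflects a mild response to a new place. With clean tracking, you can use your total distances as they are. Just remove the pellets, wipe the arena and let it dry between mice as usual.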